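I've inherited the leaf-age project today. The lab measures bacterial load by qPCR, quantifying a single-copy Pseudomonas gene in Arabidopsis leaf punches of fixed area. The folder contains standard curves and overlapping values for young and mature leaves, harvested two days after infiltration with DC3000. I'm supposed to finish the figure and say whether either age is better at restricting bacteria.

Switching from plates to qPCR leaves the biology unchanged. DC3000 makes coronatine, which probably flattens age differences by suppressing salicylic acid responses, so I can't call resistance equal yet.

I'll request a coronatine-deficient strain and infiltrate it and its parent separately into both ages. For each, I need young minus mature mean log₁₀ copies/cm² at 48 hours, with confidence intervals, plus the age × strain interaction. Higher loads in young leaves with only the mutant would expose hidden mature-leaf resistance. Evidence across labs is uneven, so I'll pilot the pair before drafting the legend.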